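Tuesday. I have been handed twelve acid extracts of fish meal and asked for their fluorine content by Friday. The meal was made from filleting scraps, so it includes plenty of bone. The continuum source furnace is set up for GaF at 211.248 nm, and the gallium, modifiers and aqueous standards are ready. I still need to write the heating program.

The usual move would be to vaporize at 1600 °C to break down the bone salts, but that heat brings on interference my standards cannot correct. I could lose around a fifth of the signal to calcium, probably as CaF, while phosphate overlap grows. I cannot count on those errors canceling. I will step a standard and an extract from 1000 to 1600 °C and stop just past the signal maximum, probably at 1300 °C. Those magnitudes are only loosely established, and some phosphate bias may remain, so I will compare recoveries with and without each interferent.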